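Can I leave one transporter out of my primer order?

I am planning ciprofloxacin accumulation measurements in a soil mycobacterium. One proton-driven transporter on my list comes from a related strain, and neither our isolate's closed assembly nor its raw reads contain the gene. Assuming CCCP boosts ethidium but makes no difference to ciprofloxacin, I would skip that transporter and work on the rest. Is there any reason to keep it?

People often drop a pump when CCCP fails to raise their drug, and that can mislead if the pump is present. In M. abscessus, for instance, depleting MAB_2303 raises linezolid even though a CCCP dose that boosts ethidium does not detectably do so.

Your sequencing settles this case independently. A gene the isolate doesn't have cannot limit its ciprofloxacin, however well or badly CCCP performs, so this candidate needs no extra controls or genetics. Leave it out and order primers for the rest.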